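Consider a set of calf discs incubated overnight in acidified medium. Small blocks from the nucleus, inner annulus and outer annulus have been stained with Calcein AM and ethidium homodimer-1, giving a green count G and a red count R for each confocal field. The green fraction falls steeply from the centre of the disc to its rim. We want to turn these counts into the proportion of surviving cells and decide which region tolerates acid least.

Declaring the rim most sensitive would confuse being alive with being detected. Let a field contain L living and D dead cells, of which fractions p and q take up their respective stains. Then G = pL and R = qD, so

measured viability = 100 × G/(G + R) = 100 × pL/(pL + qD).

For a mixed population, this is correct only when p equals q. In outer annulus, ethidium works but p can be tiny even in small blocks, probably because lipophilic Calcein AM penetrates poorly. As an illustration, take L = 900, D = 100, q = 1 and p = 1/300. Tissue that is 90% alive then reads about 3%, which is the scale of error to expect.

In a dead control, L = 0 and p drops out altogether. Only tissue known to be alive tests p, and since p varies with the matrix, every region needs that test. The procedure must therefore raise p and verify it.

1. Prepare the L = 0 case over a day ahead. Put a disc through two cycles of liquid nitrogen and 37°C thawing, then 24 hours in PBS at 56°C.
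2. Dissect a fresh disc to supply the living case.
3. Cut samples and controls into bone-free 3–5 mm blocks, sorted by region.
4. Raise p with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
5. Stain in darkness for 1 hour at 37°C in 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1.
6. After two washes, coverslip in PBS and image at once, with confocal settings fixed on both controls.
7. Obtain G and R from three or more fields per block, avoiding cut damage.

Interpret the acid effect only if all fresh regions exceed roughly 85% and killed tissue approaches zero. The argument also assumes that digestion leaves D unchanged. Support for that is thin, so compare R in killed blocks with and without enzyme.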